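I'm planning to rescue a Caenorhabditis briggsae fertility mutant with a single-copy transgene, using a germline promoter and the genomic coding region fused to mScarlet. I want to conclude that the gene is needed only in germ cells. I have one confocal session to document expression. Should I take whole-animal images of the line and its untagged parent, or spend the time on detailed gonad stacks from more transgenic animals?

A fluorescence pattern reflects the whole construct and its location, plus the animal's own glow. In C. elegans, genomic rme-2 under the germline mex-5 promoter can also give intestinal signal. That is a risk to check in briggsae, and gonad stacks would miss it.

Take the whole-animal images, matching ages and settings, in red and green. Away from the gonad, a clear gut excess in red alone means the tag is there. If so, first try cDNA with synthetic introns at the same locus, and credit the germline only once rescue holds without gut signal.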